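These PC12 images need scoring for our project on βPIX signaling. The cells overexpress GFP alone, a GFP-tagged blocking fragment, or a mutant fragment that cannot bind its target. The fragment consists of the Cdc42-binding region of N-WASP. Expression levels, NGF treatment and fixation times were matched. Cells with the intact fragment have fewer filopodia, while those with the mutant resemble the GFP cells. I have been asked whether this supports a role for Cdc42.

Before calling a fragment inhibitory, I consider what it competes for. The troublesome case in this pathway is an isolated DH domain from a Dbl-family GEF. Myosin II suppresses those GEFs through that domain, so even a catalytically dead copy can apparently free endogenous GEFs and raise Cdc42-GTP. That outcome is not consistent across labs, and with a DH construct I would check it by pull-down against the tag alone.

Our fragment comes from N-WASP and contains no DH domain. It binds active Cdc42 and keeps it from its effectors, so it offers no competing copy of the site by which myosin holds GEFs. The usual interpretation applies, and I have no reason to add myosin immunoprecipitations or blebbistatin treatments.

I will score filopodia blind to construct, average within each independent culture, and compare both fragments with GFP. If the reduction holds for the intact fragment and is absent with the binding mutant, I will report that the result supports a role for Cdc42 signaling in forming these filopodia.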